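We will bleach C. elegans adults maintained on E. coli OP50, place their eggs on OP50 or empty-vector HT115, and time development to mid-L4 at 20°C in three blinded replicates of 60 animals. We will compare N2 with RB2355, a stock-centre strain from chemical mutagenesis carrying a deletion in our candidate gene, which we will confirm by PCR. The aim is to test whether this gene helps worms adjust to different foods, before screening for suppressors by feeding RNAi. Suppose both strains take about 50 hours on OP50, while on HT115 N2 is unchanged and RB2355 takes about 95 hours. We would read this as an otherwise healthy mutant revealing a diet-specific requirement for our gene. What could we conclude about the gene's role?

A 45-hour delay is far beyond scoring error with three blinded replicates. Could bleaching have harmed the mutant? Its eggs develop normally on OP50, so general damage or sickliness won't explain this. If only the HT115 plates contain antibiotic or IPTG, I could be confusing food with medium, so the plates should match.

Next I need to get from the strain to the gene. RB2355 came from chemical mutagenesis, which typically leaves hundreds of other variants, and no outcrossing is mentioned. PCR will show that the deletion is present, but the comparison with N2 tests all those variants together.

Does normal growth on OP50 make the background less suspect? Not really. A second mutation affecting nutrient use or sensitivity to a bacterial product could be silent on OP50 and severe on HT115, exactly as proposed for the candidate. Maintenance on OP50 would do little to remove it, and every replicate would reproduce its effect. Nothing in the design separates these explanations. That matters because feeding RNAi uses HT115, so the whole screen could end up finding suppressors of an unknown mutation.

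Outcrossing would help, although closely linked variants could travel with the deletion. Recreating the deletion in N2 by CRISPR tests causation more directly. If that reproduces the delay, I have good evidence for the gene's involvement. If it doesn't, the deletion alone is insufficient. Even a positive result would show a requirement for timely development on HT115, rather than for adjusting to foods generally.

I would therefore conclude only that RB2355 has a diet-dependent delay, provided the plates match, and assign the gene no role yet. Before screening, I would make the independent deletion and require it to reproduce the delay alongside N2 and RB2355, with both foods on the same medium.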